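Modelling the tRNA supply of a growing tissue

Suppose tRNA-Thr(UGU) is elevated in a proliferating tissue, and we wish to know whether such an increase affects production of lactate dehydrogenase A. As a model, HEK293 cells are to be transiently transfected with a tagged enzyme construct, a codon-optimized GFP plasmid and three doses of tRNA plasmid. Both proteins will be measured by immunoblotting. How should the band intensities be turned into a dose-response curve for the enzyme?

Plot two curves, one for the enzyme and one for GFP, each measured against a loading reference. The customary division by GFP fails here because tRNA-Thr(UGU) increases codon-optimized GFP protein dose-dependently in transiently transfected HEK293 cells. The reporter's sequence gives no warning: the tRNA matches ACA, whereas nearly all of the reporter's threonine codons are ACC. Dividing would understate any enzyme increase by GFP's own fold change at that dose.

1. Include a control in which an equal mass of empty vector replaces the tRNA plasmid, and prepare independent transfections of every condition.
2. Measure the enzyme, GFP and a loading reference in each lane. Use total protein or a stable endogenous protein as the reference.
3. Divide the enzyme signal by the reference signal. Do likewise for GFP.
4. For each protein, calculate fold change = (signal/reference with tRNA) ÷ (signal/reference with empty vector).
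5. Average across transfections and present the two proteins separately.
6. To see how the reporter behaves by itself, transfect it without the enzyme construct, alongside either the highest tRNA dose or the same mass of empty vector. Compare GFP per total protein across independent replicates. A reproducible difference means it cannot be assumed neutral.

Is this procedure certain to give the true response? It reliably removes the distortion caused by dividing by a rising reporter. The loading reference is a workable choice with two limits. It does not correct for plasmid delivery, which is why the transfections are averaged. Nor is it guaranteed to be indifferent to the tRNA: bulk polysomes also rise, so a general increase in translation is possible. Name the reference on the vertical axis, and judge the enzyme's response from its own curve.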